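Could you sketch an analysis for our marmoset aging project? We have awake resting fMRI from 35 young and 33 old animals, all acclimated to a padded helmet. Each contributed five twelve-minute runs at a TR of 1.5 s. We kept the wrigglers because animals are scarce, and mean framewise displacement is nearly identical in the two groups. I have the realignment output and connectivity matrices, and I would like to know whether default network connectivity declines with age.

Begin by checking whether old and young animals move in different ways. One group might shift gently all the time while the other sits still and then lurches. Their means could match, and a mean displacement covariate would leave that difference mixed into your age effect.

1. Describe the distribution of each run's displacement values with the mean, median, standard deviation, skewness and log maximum. Fit a gamma distribution, omitting the first frame's placeholder zero, and save its shape and log scale.
2. Apply a maximal overlap wavelet transform. Level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. For your scans, save the share of variance in levels 3–5, roughly 0.01–0.08 Hz, and the log ratio of variance in levels 1–2 to that in level 6.
3. Obtain three estimates of the Hurst index, a measure of persistence, from MATLAB's wfbmesti.
4. Average these twelve features over each animal's five runs, since spectral and Hurst values from one run are unreliable. Standardize across animals and run principal component analysis.
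5. Regress the first five components out of connectivity. Use partial least squares to predict the residuals from the twelve features, judging significance by permutation. If prediction beats chance, add a component and repeat. Give this step the most care, because it tells you whether detectable motion effects remain, and even a small component can matter.
6. Test for age differences in each component and each feature.
7. Estimate the age effect on connectivity twice, once covarying mean displacement and once covarying your chosen components, and publish both.

Five is a starting point borrowed from young adult humans, so check that random halves of your colony give similar loadings. I cannot predict the size or direction of any bias. If the age effect holds, it is robust to the motion you measured, although respiration or global signal could still contribute. If it shrinks, you may have removed artifact, real aging variance, or both.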